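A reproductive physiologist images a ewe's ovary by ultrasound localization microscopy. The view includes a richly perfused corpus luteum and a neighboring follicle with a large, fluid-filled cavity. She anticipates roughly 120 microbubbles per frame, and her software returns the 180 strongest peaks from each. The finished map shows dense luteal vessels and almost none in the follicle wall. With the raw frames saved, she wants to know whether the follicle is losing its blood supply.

**1. What must she do before interpreting the empty wall?**

She should repeat the reconstruction, changing only the 180-peak cap by switching it off. Coherent wall vessels rising above the background of the avascular cavity would expose a processing artifact. Evidence for this effect is sparse, which makes her own comparison essential.

**2. Why is a margin of 60 extra detections no protection?**

The software ranks all peaks, whether or not they are bubbles. Bright luteal bubbles, tissue residue and noise probably fill the quota before dim wall bubbles qualify. A perfused wall can therefore score zero.

**3. Can she quantify the uncapped image?**

No, because false detections now inflate it. She should register the frames, remove tissue by singular value decomposition, and subtract the standard deviation of cavity intensity throughout, assuming the cavity's noise is representative. She should then separate the flow directions, localize without a binding cap, and retain tracks spanning at least 10 consecutive frames. The cavity should be almost empty before she measures the wall.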